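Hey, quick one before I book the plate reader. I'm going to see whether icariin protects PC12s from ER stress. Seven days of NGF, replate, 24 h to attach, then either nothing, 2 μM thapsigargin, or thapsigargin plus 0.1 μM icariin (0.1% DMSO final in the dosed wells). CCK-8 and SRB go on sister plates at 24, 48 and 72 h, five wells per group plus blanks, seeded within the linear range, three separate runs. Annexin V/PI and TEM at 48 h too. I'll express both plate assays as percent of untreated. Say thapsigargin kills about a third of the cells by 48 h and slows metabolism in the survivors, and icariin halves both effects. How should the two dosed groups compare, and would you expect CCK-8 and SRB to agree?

Your untreated wells lack the DMSO, so any solvent effect gets counted as a drug effect. But 0.1% is about 14 mM, which PC12s generally tolerate well for three days, and toxicity usually needs roughly ten times that or more. Both dosed groups also get the same amount, so it won't explain a difference between them.

At 48 h, SRB should read roughly 67% of untreated with thapsigargin and 83% with icariin added, since it follows the protein in attached cells. CCK-8 reflects both cell number and reducing activity per cell, so it should read lower in both groups. If the survivors' metabolism falls by 30%, for example, you'd get about 47% with thapsigargin (0.67 × 0.70) and 71% with icariin (0.83 × 0.85).

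So the assays should agree on the ranking, with icariin giving a clear partial rescue, and CCK-8 showing the deeper drop. Expect milder losses at 24 h and probably greater ones at 72 h. Go ahead and book the reader.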